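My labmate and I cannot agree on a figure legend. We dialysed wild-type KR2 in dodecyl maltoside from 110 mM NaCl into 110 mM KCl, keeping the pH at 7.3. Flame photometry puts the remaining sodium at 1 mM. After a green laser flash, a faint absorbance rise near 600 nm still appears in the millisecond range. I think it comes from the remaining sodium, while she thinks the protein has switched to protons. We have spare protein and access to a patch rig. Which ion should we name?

A flash trace records the absorbance of cycling molecules minus that of the dark state. Your red band appears when they accumulate in the O intermediate, and it does not reveal which cation took them there. Potassium is your likeliest source. KR2 transports it weakly at around 100 mM, whereas 1 mM sodium alone yields almost no O near neutral pH. Not every group finds the same, and a general salt effect is possible, so test this before writing the legend.

1. Make a potassium-free sample with the same 1 mM sodium, using the non-transported cation N-methyl-D-glucamine (NMG). This is the decisive addition.
2. Record it alongside your potassium and high-sodium samples, matching pH, ionic strength, protein and flash energy. Residual sodium can account only for what you see in NMG. Assign the surplus in KCl to potassium.
3. Exchange NMG for potassium in stages, holding sodium steady. The surplus should grow.
4. Confirm pumping under whole-cell voltage clamp by changing the pipette solution, which feeds the pump. Add trafficking signals to both termini if the currents are too small.
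5. Describe the light-off decay with two amplitudes and two time constants, then compute τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until saturation, more substrate should mean more stationary current and a shorter τ.
6. Test your labmate's idea with pipette pH from 6 to 9 at low sodium, including a known proton pump as a positive control. Expect KR2's stationary current to stay level, which still permits very high-affinity proton transport.
7. Set flash-induced currents beside spectra at matching sodium and pH, weighting decay components by charge, Aτ.

A weak or absent band is no proof of proton pumping. Alkaline pH can restore O with little change in current kinetics, and sodium-free O may simply resemble the dark state and cancel out.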